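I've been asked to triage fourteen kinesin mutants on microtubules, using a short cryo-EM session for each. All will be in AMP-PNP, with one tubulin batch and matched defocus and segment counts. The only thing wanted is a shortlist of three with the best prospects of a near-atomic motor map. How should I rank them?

Unequal amounts of data would be the obvious objection, but the segment counts are matched.

The quick score is the 80 Å layer line, which depends on two properties at once. Scores like that mislead when I care about just one, because candidates get rejected for lacking the other. Here a mutant that covers the lattice but wobbles would look sparsely bound, and some of my fourteen may well do that.

Would finding out change the shortlist? A near-atomic map needs heads that are both plentiful and well ordered. Sparse heads reconstruct poorly, and so do mobile ones, so either explanation puts the mutant low on my list.

I'll sum the power spectra for each sample, rank by the 80 Å line, and put forward the strongest three.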